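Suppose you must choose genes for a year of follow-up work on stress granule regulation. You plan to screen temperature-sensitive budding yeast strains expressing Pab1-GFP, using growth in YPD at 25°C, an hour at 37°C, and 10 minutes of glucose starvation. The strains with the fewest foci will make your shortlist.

Test identically heated wild type before ranking anything.

1. Why could the shortlist mislead? The hour at 37°C inhibits these granules on its own, so irrelevant genes can look like regulators.

2. What should change if wild-type induction stays weak? Use 10 minutes in prewarmed 37°C medium, or deplete the proteins without heat. Verify inactivation or depletion, since some alleles may withstand a brief shift.

3. Which genes deserve follow-up? Choose those whose confirmed loss of function reduces foci while treated wild type and the untreated mutant still form them.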